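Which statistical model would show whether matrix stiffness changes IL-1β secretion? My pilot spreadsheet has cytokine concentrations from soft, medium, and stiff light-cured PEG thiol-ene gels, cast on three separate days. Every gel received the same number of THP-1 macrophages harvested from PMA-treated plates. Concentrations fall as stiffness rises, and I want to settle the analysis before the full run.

First, change your preparation so that you encapsulate untreated monocytes and only then apply 200 nM PMA for 72 hours, washing it out before stimulation. Plate-derived macrophages may survive photocuring poorly even where monocytes do well. Equal loading therefore does not ensure equal living populations, and your trend could reflect death.

This order is unproven in stiffer gels, and findings vary among groups, so verify viability and CD11b/CD68 staining at every stiffness. Then model IL-1β divided by viable cell number, with stiffness as a factor and casting day as a block.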